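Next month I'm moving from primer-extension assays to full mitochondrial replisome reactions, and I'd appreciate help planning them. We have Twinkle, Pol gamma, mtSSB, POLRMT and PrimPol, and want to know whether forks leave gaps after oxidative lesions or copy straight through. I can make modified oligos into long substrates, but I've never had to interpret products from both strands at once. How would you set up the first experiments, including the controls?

I'd start with the leading strand alone, using a primed 3 kb linear fork with one 8-oxoG about 1 kb in.

- Try roughly 2 nM template, 10 nM each of Twinkle hexamer and Pol gamma holoenzyme, 200 nM mtSSB, 10 mM magnesium and 4 mM ATP at 37 °C, sampling over 5 to 60 minutes.
- Compare undamaged, 8-oxoG and abasic templates, with and without 100 nM PrimPol. The abasic site provides a strong stall, since 8-oxoG is partly bypassed.
- Include no-Twinkle and, ideally, primase-dead PrimPol controls.

On alkaline gels, an end-labelled primer distinguishes stalling (1 kb) from bypass (3 kb). Repriming needs parallel body-labelled reactions, giving products up to 2 kb. Confirm these with strand-specific probes, because PrimPol can also prime the lagging strand, and add POLRMT with rNTPs last.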